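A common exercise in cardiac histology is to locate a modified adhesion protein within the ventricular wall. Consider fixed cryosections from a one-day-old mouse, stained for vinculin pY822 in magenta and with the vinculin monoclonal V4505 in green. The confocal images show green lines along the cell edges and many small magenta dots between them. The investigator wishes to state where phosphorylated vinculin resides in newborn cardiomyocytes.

Such images arise because each antibody reveals only the molecules it can bind. In developing mouse heart, V4505 and V9131 reveal adhesions but leave the mainly cytoplasmic, punctate pY822 pool unlabeled, possibly owing to altered conformation. Keeping only double-labeled structures would thus discard most genuine signal. Instead, outline myocytes with alpha-actinin and junctions with N-cadherin, subtract background, and divide mean junctional pY822 by mean cytoplasmic pY822. Authenticate the dots by their absence from Y822F tissue or, less conclusively, with phosphatase treatment and another phospho-antibody.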